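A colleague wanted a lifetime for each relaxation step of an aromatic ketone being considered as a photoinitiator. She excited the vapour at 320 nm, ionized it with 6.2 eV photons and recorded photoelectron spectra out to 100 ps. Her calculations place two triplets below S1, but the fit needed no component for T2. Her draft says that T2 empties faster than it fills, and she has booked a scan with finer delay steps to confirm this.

First check whether the probe can ionize T2. Find the dominant configuration of every state, calculating triplets separately, and remove the excited electron to identify the correlated cation state. Then estimate the electron kinetic energy as eKE ≈ 6.2 eV − [E(correlated cation) − E(excited state)], with both energies at the excited state's geometry. Look hardest at any triplet without a low-lying singlet counterpart.

The draft assumes that a populated state must give signal. However, ionization tends to leave the existing hole in place, so a deep hole leads to a high cation state. If eKE is negative or marginal, T2 could hold population for picoseconds unseen, however fine the delay steps.

In that case, replace the booked scan with extreme-ultraviolet probing at high binding energies, or with transient absorption in an alkane, also pumped at 320 nm. An intermediate band decaying as T1 rises would support a slow step, although its solution lifetime is not a gas-phase value. The energy estimate alone only identifies a risk. If every channel is comfortably open, fast decay or spectral overlap is the better explanation.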